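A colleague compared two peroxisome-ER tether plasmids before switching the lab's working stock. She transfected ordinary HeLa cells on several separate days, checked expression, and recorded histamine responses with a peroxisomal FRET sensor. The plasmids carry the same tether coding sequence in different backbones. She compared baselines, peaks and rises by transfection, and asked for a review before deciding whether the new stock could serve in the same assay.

Had the linkers differed, equal expression would be insufficient, because targeting and peroxisome position might change, and native ACBD5 could hide unequal ability to rescue uptake. That would call for localization matching and a comparison with and without ACBD5 depletion.

Here both plasmids make the same protein, so there is no linker difference to uncover. Her direct comparison at similar expression is appropriate. She should go ahead, and adopt the new stock if the confidence intervals for the differences fall within the lab's usual tolerance.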